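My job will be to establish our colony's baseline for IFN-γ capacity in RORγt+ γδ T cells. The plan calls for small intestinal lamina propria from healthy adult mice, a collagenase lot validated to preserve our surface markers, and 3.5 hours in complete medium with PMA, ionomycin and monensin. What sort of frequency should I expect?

Most people would ask whether digestion strips the γδ receptor, but the validated enzyme covers that.

What bothers me is that we would define a capacity after taking away the cells' surroundings. If a response needs a particular demand or cue, undemanding culture makes it look small. Liver cancer cells on glucose shrug off some toxic oligonucleotides that kill them on galactose, probably because only then do they depend on their mitochondria.

Plain medium is my equivalent of glucose, although what I lack is a priming signal. These cells give almost no IFN-γ with PMA and ionomycin alone. I should expect a figure near zero, and our baseline would mislabel capable cells as nonproducers.

My instinct would be IL-12, but this population happens to answer better to IL-23, largely through more cells making both IL-17 and IFN-γ. I'll give 40 ng/mL IL-23 for 3 hours first, then add 50 ng/mL PMA, 750 ng/mL ionomycin and monensin for the planned 3.5 hours. I'll stain both cytokines, keep unprimed and monensin-only wells, and expect clear double producers in the primed sample.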